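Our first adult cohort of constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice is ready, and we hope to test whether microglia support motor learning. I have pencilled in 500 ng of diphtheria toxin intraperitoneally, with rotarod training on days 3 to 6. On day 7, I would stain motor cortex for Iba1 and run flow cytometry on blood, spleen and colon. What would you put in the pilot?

Add lung, lower doses and earlier harvests. Adult lung interstitial macrophages express both your drivers, and they disappear at roughly a tenth of the dose that reduces microglia. After a low dose they recover in about a week, so even a lung sample could look normal on day 7.

Screen both genes across organs for further candidates. Then give single injections of 0, 50, about 150 and 500 ng per mouse, including toxin-treated littermates without the receptor. Take brain and peripheral tissues together on days 1, 3 and 7, plus day 5 to cover training.

In lung, gate live CD45-positive cells and set aside the F4/80-positive, CD11c-high alveolar macrophages, whose abundance can hide the loss. Among the remaining low-side-scatter cells positive for CD11b and F4/80, count CD64-positive interstitial macrophages and CD64-negative monocytes. Compare absolute numbers, including microglia, since 500 ng may leave many alive.

If no dose is selective for microglia, train a low-dose group too, after confirming lung depletion with intact microglia throughout training. Whether lung macrophage loss affects learning is unknown. A deficit in that group would argue against a purely microglial explanation, although other high-dose effects remain uncontrolled.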